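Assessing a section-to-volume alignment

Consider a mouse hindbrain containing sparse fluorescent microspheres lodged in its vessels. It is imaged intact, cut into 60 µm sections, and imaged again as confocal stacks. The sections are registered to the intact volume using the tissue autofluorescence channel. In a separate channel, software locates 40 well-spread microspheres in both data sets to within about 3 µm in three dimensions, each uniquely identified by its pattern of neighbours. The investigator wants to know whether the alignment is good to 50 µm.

The standard measure is target registration error, the distance between corresponding points after registration. Before interpreting it, ask how the points were obtained. When an anatomist chooses a section and a spot by eye, her mistakes enter the distance and can outweigh those of the algorithm. Separating the two then calls for a simulated stack with known transforms.

Here nobody judges where a landmark lies. The microspheres are physical fiducials, unambiguously matched and located far more finely than the 50 µm tolerance. They also occupy a channel that the registration does not use. The ordinary calculation therefore answers the question, and there is no annotator to calibrate.

First, finish the registration on autofluorescence and fix its settings. Call the resulting section-to-volume mapping T.

Second, list each microsphere's centre p in the section stacks, including its depth within the section, and its matching centre q in the intact volume.

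Third, calculate T(p) − q for each pair. Convert each component to micrometres with the voxel size for that axis, and take the square root of the sum of their squares. This is the target registration error at that microsphere.

Fourth, report the distribution of all 40 distances, with its median and maximum, and state the localisation uncertainty and the fraction below 50 µm.

Finally, plot the distances at their positions in the volume and inspect the overlays wherever they are large. A cluster of high values may indicate a fold, a tear or a misplaced section that an average would conceal.

If the distances fall comfortably below 50 µm throughout the region of interest, accept the alignment. If they clearly exceed it, the registration needs attention, because a few micrometres of localisation uncertainty cannot explain a miss of that size. The conclusion covers the regions that the microspheres sample, so note any area where they are scarce.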